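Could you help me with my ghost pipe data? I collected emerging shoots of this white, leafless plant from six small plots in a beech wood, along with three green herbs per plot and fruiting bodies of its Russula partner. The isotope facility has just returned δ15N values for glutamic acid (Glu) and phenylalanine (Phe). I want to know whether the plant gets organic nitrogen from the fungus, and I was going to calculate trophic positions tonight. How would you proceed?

A quick trophic position would make your plant look autotrophic even if the fungus feeds it. In such plants, Phe can rise roughly 10–20‰ above the fungus while Glu barely moves, so Glu minus Phe cancels the signal.

Instead, for each amino acid separately, calculate ghost pipe minus the mean of that plot's herbs, then ghost pipe minus Russula. Uptake is supported if both amino acids clearly exceed the herbs' scatter and Phe rises more than Glu over the fungus. Fungal offsets are thinly documented, so rely on your own.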